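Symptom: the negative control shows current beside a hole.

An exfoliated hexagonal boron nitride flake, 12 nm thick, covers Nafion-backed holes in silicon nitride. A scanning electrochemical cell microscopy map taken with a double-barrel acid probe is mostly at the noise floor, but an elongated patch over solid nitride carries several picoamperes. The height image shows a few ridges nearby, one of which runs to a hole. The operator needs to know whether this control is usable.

Most people would first look for a leak or damage, and that is the right move here.

Current over an intact support can be real when the crystal itself passes protons. In a monolayer, they may cross into the cavity under a wrinkle and follow it to a polymer-backed hole, probably through water. This flake, however, is 12 nm thick, or about 35 layers, and transport is already undetectable at around four. Protons cannot cross intact crystal to enter the cavity, so the ridge does not explain the signal. Proceed with ordinary fault finding.

1. Record the current with the probe retracted. If the signal persists, check amplifier offset, cables and moisture on the holder.
2. Inspect the traces from the patch. Average only the settled portion, such as the final 100 ms of a 500 ms dwell, so that charging is not mistaken for steady flow.
3. Compare the current between the barrels at active and quiet pixels. A marked difference suggests altered wetting, and acid may have spread to a flake edge or exposed polymer.
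4. Measure the blank on flat supported crystal away from the patch. Then land on bare Nafion, which should give a large current, to confirm that the circuit works.
5. Rescan with a fresh pipette. A patch that moves or disappears points to the probe or meniscus, whereas one that stays put points to the sample.
6. Examine a persistent patch by optical and atomic force microscopy. Look for tears, lifted edges, cracked nitride and polymer on the top surface.

If the fault lies in the probe or wiring, correct it and repeat the map. If the sample is damaged or contaminated, replace it. Accept the control only when covered holes and supported areas both read at the noise floor.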